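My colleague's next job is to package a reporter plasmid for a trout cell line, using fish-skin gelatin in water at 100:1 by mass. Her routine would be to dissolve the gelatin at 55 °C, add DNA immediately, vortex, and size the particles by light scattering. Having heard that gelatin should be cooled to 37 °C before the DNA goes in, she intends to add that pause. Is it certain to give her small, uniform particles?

No, it is not certain with fish gelatin, but it is the right change to make. With porcine type A gelatin and plasmid in water at her ratio, mixing at 55 °C more than doubles particle size and makes the population much less uniform, compared with mixing at 37 °C or room temperature. Cooling first works in that system. She should assume that her material needs it too, since the pause costs only time and a fully melted solution is no assurance of good complexes.

She has no need to demonstrate the hot-mixing effect beforehand. Only if her particles remain large should she prepare triplicates at 23, 37 and 55 °C, rest them for equal times at 25 °C, and compare diameter and polydispersity by dynamic light scattering, keeping the temperature that gives the smallest, most even particles.

For this batch, she should dissolve at 55 °C as usual, bring both gelatin and plasmid to 37 °C, combine them, and vortex at full speed for 1 minute.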